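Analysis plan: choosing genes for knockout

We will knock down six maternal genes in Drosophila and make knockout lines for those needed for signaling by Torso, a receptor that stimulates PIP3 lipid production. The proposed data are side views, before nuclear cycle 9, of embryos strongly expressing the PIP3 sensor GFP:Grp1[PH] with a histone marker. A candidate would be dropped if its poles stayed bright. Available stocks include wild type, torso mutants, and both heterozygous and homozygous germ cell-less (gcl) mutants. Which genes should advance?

No candidate will be dropped for bright poles. In early Drosophila embryos, this strongly expressed sensor remains enriched at both ends without maternal Torso or its activator, Torso-like. The proposed rule would discard Torso itself.

We will first image a few embryos from wild-type and torso mutant mothers, side-on before cycle 9, with identical settings. If polar signal vanishes in the mutants, we will keep this view. Otherwise, we will add a membrane marker to the mutants and reduce PI3K, the PIP3-producing enzyme. Loss of signal relative to the marker will suggest real PIP3. Matching polar enrichment of the marker will call for normalizing to it. Failing both, we will try lower expression or another sensor. Persistence is not established for our six knockdowns, so their leftover signal will get the same checks.

Ranking will use the later posterior buds, the future germ cells, where Torso loss lowers the sensor's membrane-to-cytoplasm ratio at cycle 10 metaphase.

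1. We will mount embryos posterior down and collect 20 µm stacks from the coverslip, in 1 µm steps every 30 seconds, with a 60× oil objective.
2. We will align movies on cycle 10 metaphase and include the preceding 300 seconds. Because torso mutants look like wild type just 150 seconds earlier, we will pilot each knockdown's timing.
3. We will segment buds and nuclei in three dimensions. Cytoplasm will be the eroded bud minus its nucleus. Membrane will be the dilated bud minus the eroded bud, restricted to pixels above 105% of mean perinuclear cytoplasm.
4. We will divide mean membrane by mean cytoplasm intensity in raw images, average buds per embryo, and plot time courses.

True wild type will be the baseline, since gcl heterozygotes read high. Homozygotes, which lack the protein that targets Torso for degradation, will be the high control. Genes will advance if knockdown lowers the bud ratio, with priority for those that also abolish polar staining for activated ERK, a separate Torso output, at cycles 13–14.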